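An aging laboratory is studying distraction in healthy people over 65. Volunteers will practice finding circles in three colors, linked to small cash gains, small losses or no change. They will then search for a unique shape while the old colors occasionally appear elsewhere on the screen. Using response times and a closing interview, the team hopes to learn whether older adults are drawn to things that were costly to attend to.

What a target is worth attending to depends on a difference: the expected payoff for a correct response minus the expected payoff for a miss.

**Question 1. How should the team pay volunteers?**

It should make that difference negative for the loss color. Deducting 5¢ for success and 15¢ for failure gives +10¢, which rewards attention. Instead, mistakes and late answers score zero for all colors. Correct loss responses bring −10¢ with 80% probability and +10¢ with 20%, gain responses have the reverse probabilities, and neutral responses bring nothing. The differences become −6¢, +6¢ and zero. Counterbalance colors, provide $10 initially, run 600 trials, and explain only that winning and losing are possible.

**Question 2. If missing is free, how does the loss color get enough training?**

People mostly continue responding, though somewhat less accurately. To stop that shortfall from weakening capture, count correct responses per color and draw each target at random from the colors with the lowest count. Totals then stay within one of each other, at the price of roughly 20% more loss trials than gain trials. An 800 ms deadline may be too short at this age, so pilot it, examining accuracy and timeouts for each color across blocks.

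**Question 3. How should capture be tested and interpreted?**

Run the unpaid shape search with gain, loss, neutral or no trained color as the distractor. Measure slowing against neutral, which controls for having been a target. Establish gain capture, contrast gain with loss, and evaluate loss against neutral with a Bayes factor. Effects are small, so aim well above 45 volunteers.

Then ask why money came and went, treating any reference to color as awareness. Intentional withholding predicts loss capture, especially among aware volunteers, so test the interaction of awareness and distractor condition. If both are absent, withholding is less plausible but still possible. This task cannot settle whether the color is suppressed.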